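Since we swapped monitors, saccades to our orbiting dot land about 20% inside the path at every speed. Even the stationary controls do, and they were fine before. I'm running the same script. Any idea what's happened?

Almost certainly the stimulus and tracker coordinates no longer agree, since even stationary targets are affected. My first suspect is a resolution or display scaling mismatch. Windows scaling at 125% can give a ratio of exactly 0.8. Set scaling to 100%, use the native resolution, and make sure the script, tracker and analysis all use the actual window dimensions. On an EyeLink, check screen_pixel_coords and the DISPLAY_COORDS message.

The other likely cause is that the old screen width or viewing distance survives somewhere, so targets and gaze are converted to degrees differently. Measure both and update the monitor profile, tracker settings and analysis, then recalibrate.

To find the fault, have your script draw dots at the centre and four points on the orbit, and fixate each for two seconds. Compare gaze and target in raw pixels. If they disagree, it's the coordinate mapping, and if they agree in pixels but not degrees, it's the conversion. Put a ruler on the screen too: at 57 cm, 1° is about 1 cm. If steady fixation is accurate in both units and only first saccades fall short, check that the dot is still clearly visible and reconnect the old monitor to compare.

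Recordings made since the swap can probably be rescaled once you know the exact mismatch, though the true eccentricity may differ from what you intended.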